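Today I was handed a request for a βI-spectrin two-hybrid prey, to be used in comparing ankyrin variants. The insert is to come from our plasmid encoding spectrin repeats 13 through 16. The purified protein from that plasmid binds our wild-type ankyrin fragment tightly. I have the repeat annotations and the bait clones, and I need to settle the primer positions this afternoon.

Is there any reason to start inside a domain? That helps when an intact domain carries something that suppresses binding, like the first helix of β-spectrin's second calponin-homology domain. This insert lies far from those domains, and the very same fragment already binds well. I'll keep repeats 13 through 16 whole and use the existing ends, since cutting into a repeat would only risk its fold. Then I'll check expression, run empty-vector controls and compare the ankyrin variants on the usual 3-aminotriazole series.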